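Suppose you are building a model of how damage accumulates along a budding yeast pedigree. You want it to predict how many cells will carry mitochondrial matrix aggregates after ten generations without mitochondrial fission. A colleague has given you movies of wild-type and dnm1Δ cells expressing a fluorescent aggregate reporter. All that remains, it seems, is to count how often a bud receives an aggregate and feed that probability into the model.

Measure that probability in dnm1Δ fzo1Δ cells instead. When only DNM1 is missing, fusion carries on and weaves mitochondria into nets. Aggregates gather there, so mothers may retain them even better than normal, and your model could predict cleaner descendants because of shape alone. The double mutant stays tubular, and you should expect more transmission to buds. Film dnm1Δ mgm1Δ too, since its matrix is thought to be discontinuous, to probe the clustering that still happens through the matrix. Label your prediction as loss of both fission and fusion.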